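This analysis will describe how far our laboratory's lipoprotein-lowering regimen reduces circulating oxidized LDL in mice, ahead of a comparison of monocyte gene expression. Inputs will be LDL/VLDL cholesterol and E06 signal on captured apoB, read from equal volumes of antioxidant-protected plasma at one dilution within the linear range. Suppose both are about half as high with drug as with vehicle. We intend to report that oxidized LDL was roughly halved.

The reduction will be reported as intended. Such a statement is unsafe when it rests on cholesterol alone. In wild-type C57BL/6 mice given 4APP for two days, a halving of LDL/VLDL cholesterol comes with a near doubling of oxidation per unit of protein in isolated LDL, from which the oxidized total appears largely unaltered.

Here, the inputs include a direct measurement of that total. E06 detects oxidized phospholipids on the captured particles, and the wells represent equal amounts of plasma. Because capture is unsaturated, the signal responds to both the number of particles and their oxidation. Any offsetting rise in oxidation would have left it falling less than cholesterol. With the two falling together, cholesterol does not overstate depletion under this regimen.

For each measurement, percentage reduction will be calculated as 100 × (1 − drug mean ÷ vehicle mean). E06 values will stay on a per-volume basis, since dividing by apoB would describe individual particles. We will state that oxidized LDL fell by about half, cite the plasma assay as the evidence, and proceed to the monocyte comparison.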